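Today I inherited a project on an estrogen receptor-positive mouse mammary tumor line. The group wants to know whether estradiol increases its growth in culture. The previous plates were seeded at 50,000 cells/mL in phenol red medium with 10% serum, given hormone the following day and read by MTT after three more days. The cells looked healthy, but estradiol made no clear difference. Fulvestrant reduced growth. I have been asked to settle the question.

I am tempted to say that serum estrogen already saturates the receptor, but the fulvestrant result does not prove that. This medium has only about 7 pM estradiol, and phenol red does little. Human breast cancer cells can release factors that build up, drive growth and obscure estradiol's effect. The evidence is narrow and may not extend to mouse cells, so I need to check it here.

Giving more hormone, dosing daily or topping up would leave any such factors in the well. I have to take the old medium out.

1. I will seed 96-well plates at 1,000 and 5,000 cells per 100 µL, include cell-free blanks and allow overnight attachment.
2. I will add 5 µL of 1 µM estradiol to 5 mL of warm, fresh medium for 1 nM, and prepare a solvent-matched control.
3. I will empty a few wells at a time and immediately add 100 µL of the appropriate medium down the wall.
4. I will repeat that full exchange every 24 hours, vehicle included. A parallel set at each density will be dosed once in its seeding medium.
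5. I will read separate plates on days two and three, calculating (treated − blank)/(vehicle − blank) with each condition's own vehicle.
6. I will confirm the MTT with counts. Exchanged controls may grow more slowly, so I will look for bare patches that would indicate aspiration losses instead.

I will keep whichever conditions sustain a response without reaching confluence. If exchange helps, I can test the explanation by adding one-fifth volume of filtered three-day conditioned medium at each change, against the same addition of fresh medium. A smaller response would point to secreted factors.

Any further fulvestrant work needs its own conditions, since sparse seeding and replacement can weaken its inhibition. If the group later wants estrogen deprivation, I will use stripped serum.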